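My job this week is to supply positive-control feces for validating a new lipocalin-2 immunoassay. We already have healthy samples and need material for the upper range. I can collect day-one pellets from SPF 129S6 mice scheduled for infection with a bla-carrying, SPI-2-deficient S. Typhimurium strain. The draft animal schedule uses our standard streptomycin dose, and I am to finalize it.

The combination of missing SPI-2 and day-one collection catches my attention. Following streptomycin, my pellets could be full of Salmonella yet nearly negative for lipocalin-2, because SPI-1 alone does not ensure prompt colitis.

Once I have confirmed resistance, I will substitute ampicillin sodium salt, 20 mg in 50 µL sterile water, gavaged once 24 hours before the oral 5 × 10^7 CFU. That can yield about a hundredfold more signal. Since the gain is uncertain across facilities, I will first check with our established ELISA that samples far exceed 200 ng/g.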